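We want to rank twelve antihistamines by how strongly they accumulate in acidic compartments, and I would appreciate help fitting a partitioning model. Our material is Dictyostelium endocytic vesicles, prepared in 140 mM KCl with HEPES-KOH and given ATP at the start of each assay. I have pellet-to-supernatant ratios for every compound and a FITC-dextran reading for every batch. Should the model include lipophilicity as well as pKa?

The 140 mM KCl stands out. These vesicles can clump and lose their acid when isolated above about 25 mM monovalent ions, sometimes beyond rescue by ATP, so your ratios may largely reflect membrane binding. Before fitting anything, prepare a batch entirely in 210 mM sucrose with 20 mM HEPES/Tris, pH 7.3, and only about 18 mM potassium plus sodium. Reports of this effect conflict, so compare its pH and clumping with a KCl batch of matched osmolarity. If the sucrose batch is more acidic, repeat the uptake measurements that way and model those.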